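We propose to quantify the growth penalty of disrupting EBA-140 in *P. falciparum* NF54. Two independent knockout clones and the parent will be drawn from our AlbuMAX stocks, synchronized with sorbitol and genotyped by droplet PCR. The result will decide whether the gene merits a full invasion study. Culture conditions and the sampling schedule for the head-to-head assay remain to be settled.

My concern is that a decision about the gene as a whole will rest on relative growth in an artificial environment. Such a measurement belongs to the genotype and the environment together, and replication in one recipe cannot reveal what another would do.

Here the default would be AlbuMAX, which can conceal most of this particular penalty. An EBA-140 knockout's cost can be scarcely measurable there and roughly nine times larger in human serum. Over seven cycles, that separates a modest decline from near disappearance. The reason is unknown and the size may differ in your clones, but you risk cancelling a worthwhile study.

I would write both media into the proposal, run side by side. Split one RPMI base, adding 0.5% AlbuMAX II to one part and 10% compatible non-immune serum to the other, ideally with a 50:50 blend as a third arm. Hold supplement lots and erythrocytes constant. Give every line two cycles on its own in each medium, so that the switch itself is less likely to register as a cost. Then combine rings 1:1 in replicate wells at 5% hematocrit and 1% parasitemia.

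Sample at mixing and every cycle for seven or eight, since the loser may be almost gone by the fifth. Regress the knockout's log odds on cycle, omitting unquantifiable points, and base your decision on the costs in both media.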